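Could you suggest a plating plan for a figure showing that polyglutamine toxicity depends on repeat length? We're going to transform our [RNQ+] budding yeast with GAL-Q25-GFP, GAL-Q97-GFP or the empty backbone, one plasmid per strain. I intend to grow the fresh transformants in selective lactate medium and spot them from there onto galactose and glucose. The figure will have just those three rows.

Match the three cultures for density and spot them straight from lactate, as you propose. Equal loading is what allows a difference in growth to be read as a difference in toxicity.

Direct spotting causes trouble when a suppressor is switched on from a GAL promoter together with Q97-GFP. Real rescue then shows up as mere scattered colonies, and an overnight galactose preculture is used to make it uniform. Each of your strains carries a single plasmid, with no suppressor to induce, so the ordinary procedure answers your question.

1. Grow the transformants at 30°C in selective minimal medium with 0.67% yeast nitrogen base and 2% lactate.
2. Bring them to the same optical density and prepare tenfold serial dilutions.
3. Place equal volumes on selective galactose and glucose agar, with all three rows on each plate.
4. Incubate at 30°C and photograph once the backbone row is well grown.

Present the glucose plate as the loading control, and report weaker growth of Q97 than Q25 on galactose as length-dependent toxicity.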